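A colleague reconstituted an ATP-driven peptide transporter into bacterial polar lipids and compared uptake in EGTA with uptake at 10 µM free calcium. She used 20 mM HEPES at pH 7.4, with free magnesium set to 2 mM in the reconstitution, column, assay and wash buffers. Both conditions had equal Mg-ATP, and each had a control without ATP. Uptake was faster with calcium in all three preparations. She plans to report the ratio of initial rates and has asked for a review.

Go ahead with the planned ratio, because the two conditions make a fair comparison.

The usual concern with calcium effects in bacterial polar lipids is that the lipids are anionic. If a chelator removes their divalent counter-charges in low-salt buffer, uptake can fail, apparently because the vesicles become unstable. Calcium then restores the signal whether or not it regulates the protein. Here, the membranes had 2 mM free magnesium from their formation to the last wash. The EGTA samples were never deprived of divalent cations, and 10 µM calcium adds very little to that total. There is no reason to rebuild the assay.

Complete the analysis in the normal way:

1. At each time point, subtract the matching control without ATP. This removes label that sticks to filters or enters passively.

2. Plot corrected uptake against time and fit the early linear portion. Later points reflect accumulation and ATP consumption as well as transport speed.

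3. Convert each slope to moles of peptide per second, then divide by the moles of transporter recovered in the liposomes. The amount originally added would overstate what was incorporated.

4. Within each preparation, divide the calcium rate by the EGTA rate. This pairing cancels much of the variation between reconstitutions.

5. Average the logarithms of the three ratios, calculate a confidence interval using the t distribution, and convert back. Treat preparations as the independent replicates, and show each one, since an interval based on three may be wide.

6. Report both absolute rates beside the ratio, along with the lipid composition, pH, Mg-ATP and free metal concentrations.

If the interval excludes one, she can state that calcium stimulates ATP-dependent uptake under these conditions. Locating the site responsible would be a separate project, and this report does not need to wait for it.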